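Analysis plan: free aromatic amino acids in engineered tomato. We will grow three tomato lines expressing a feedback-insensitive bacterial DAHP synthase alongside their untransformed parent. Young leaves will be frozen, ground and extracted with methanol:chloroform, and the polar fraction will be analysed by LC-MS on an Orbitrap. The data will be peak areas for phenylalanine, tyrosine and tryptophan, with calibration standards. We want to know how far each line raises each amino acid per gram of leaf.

Sample preparation must keep arogenate, the precursor of phenylalanine (Phe), intact. Deregulating this enzyme raises arogenate about a hundredfold in Arabidopsis and Nicotiana benthamiana, and about half of it becomes Phe during unbuffered preparation. In arogenate-rich Arabidopsis, Phe reads up to sixfold too high. The size of the error in tomato is not established, so we will begin with split extracts of the parent and the strongest-expressing line.

1. We will keep samples on ice and centrifuge at 4 °C throughout.
2. We will extract 30–40 mg of frozen powder for an hour in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline as internal standard, centrifuge, and take two 175 µL portions of supernatant.
3. Each portion will receive 75 µL of chloroform. One will then receive 135 µL of 1% 2-amino-2-methyl-1-propanol, pH 10, and the other 135 µL of water.
4. After vortexing and centrifuging, we will freeze-dry 250 µL of each upper phase.
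5. The buffered portion will be resuspended in 100 µL of 80% methanol with 1 mM NaOH, and the other in the same solvent without NaOH. Together, the two alkaline steps cut conversion to 1–5%.
6. We will separate the compounds on a PEEK-lined zwitterionic HILIC column, using an acetonitrile/water gradient with 5 mM ammonium acetate, 0.2% acetic acid and, in the aqueous solvent, 5 µM medronic acid.
7. Arogenate also yields Phe ions after the column, so we will look for two negative-mode peaks at m/z 164.071. Both fragment like Phe, and we will integrate only the one at the Phe standard's retention time.

Recovery of spiked Phe will not count as validation, because it cannot reveal Phe made from something else.

If the portions agree on Phe, we will treat this bias as small in our material and use either preparation. If water gives more Phe while tyrosine and tryptophan agree, we will prepare every sample, including the parent, by the alkaline route.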